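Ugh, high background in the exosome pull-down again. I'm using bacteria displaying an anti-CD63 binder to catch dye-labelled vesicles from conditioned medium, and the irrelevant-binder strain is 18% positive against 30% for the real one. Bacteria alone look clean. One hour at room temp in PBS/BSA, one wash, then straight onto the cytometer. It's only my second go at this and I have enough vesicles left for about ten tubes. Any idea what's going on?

My best bet is dye aggregates or leftover free dye labelling the bacteria, made worse by the single wash. This is especially common with PKH and DiI-type dyes, and bacteria alone would not reveal it. The gap between 30% and 18% suggests you may have real capture underneath.

These are the causes I would consider, in order:

1. Dye is carrying over. Clean the labelled vesicles on a size-exclusion column, since ultracentrifugation pellets dye aggregates too. Use less dye in the next batch.
2. Vesicles are sticking nonspecifically or remaining unbound in the sample. Preblock the cells for 30 minutes in PBS with 1 to 2% BSA, use fewer vesicles, and wash three times, changing tubes for the last wash. Skip detergent, which can damage vesicles.
3. Clumps or coincident events are inflating the count. Gate on single bacteria, dilute, and run slowly. If the percentage falls on dilution alone, coincidence is contributing.

Before spending any vesicles, take unconditioned medium through the same isolation, labelling and cleanup, and add it to both strains. If they light up, the dye or labelled medium components are responsible, so clean up your stock first. Stain for the display tag too, if there is one.

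Then use six tubes' worth or less: both strains at your current dose with one wash, at that dose with three washes, and at a quarter dose with three washes. Keep cell numbers and gates fixed, and choose the condition with the best ratio of median fluorescence between strains. Save the remainder to repeat the winner, including a tube where the vesicles are preblocked with unlabelled anti-CD63, ideally your own binder in soluble form so the epitope matches.

If background stays high, capture unlabelled vesicles and detect them with fluorescent anti-CD81 or anti-CD9, alongside an antibody-only control. That takes the dye out of the problem altogether. If it persists even then and your bacteria are lactobacilli, their lectins may be binding vesicle glycoproteins, which BSA would not block. Adding 50 mM methyl-α-D-mannopyranoside during binding could compete for those sites, but it may not work for exosomes, so compare both strains with and without it.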